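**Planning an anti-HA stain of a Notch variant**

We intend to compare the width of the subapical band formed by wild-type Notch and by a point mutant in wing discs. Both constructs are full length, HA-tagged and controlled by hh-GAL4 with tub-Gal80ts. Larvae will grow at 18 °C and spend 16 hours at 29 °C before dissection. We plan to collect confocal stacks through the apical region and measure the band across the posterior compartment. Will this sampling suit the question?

**Assessment.** Yes, it will. Apical stacks become misleading with these flies when the warming is very brief. After about two hours at 29 °C, tagged Notch is detectable in single, well-separated posterior cells, and it lies in endoplasmic reticulum puncta around the nucleus. Someone who images only the top of the epithelium at that stage can miss the signal, and someone who finds the puncta can mistake them for endosomes. That early window is useful for following newly made protein through the cell.

Your larvae will have been warm for 16 hours. An induction of that length gives broad posterior expression and the familiar subapical honeycomb, which is the structure you want to measure. A two-hour pulse does not produce that pattern even after four hours of chase, so shortening the induction would work against you.

**Action.** Keep the 16-hour shift. Fix and stain both genotypes in the same way, collect the apical stacks with matched settings, and compare band widths at equivalent positions in the posterior compartment.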